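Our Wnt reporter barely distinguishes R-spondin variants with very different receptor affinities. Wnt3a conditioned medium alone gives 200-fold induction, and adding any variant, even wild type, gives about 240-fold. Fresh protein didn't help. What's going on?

Your Wnt3a is most likely saturating the reporter. R-spondin works by protecting Wnt receptors from ZNRF3 and RNF43, so it makes cells more sensitive to Wnt but adds little when the output is already near its ceiling.

Run twofold dilutions of conditioned medium, from your current dose down to about 1%, with and without 100 ng/ml wild-type R-spondin. Make up the volume with control conditioned medium and read at 16 to 24 hours. Pick the dilution with the greatest enhancement, probably where Wnt alone gives around 3 to 10-fold induction. Keep one batch of medium for the whole comparison, since potency varies.

The R-spondin dose may also be saturating, which lets weak binders look like wild type. At the lower Wnt dose, titrate each variant from roughly 1 pM to 100 nM and compare EC50 values and maxima. Also read a tenfold dilution of your brightest lysate. If the signal doesn't fall proportionally, use less lysate or lower the gain.

If enhancement becomes strong but the curves still overlap, the affinity you changed may not limit signalling in these cells. RSPO2 and RSPO3, for example, can use heparan sulfate proteoglycans in place of LGRs. Comparing the variants as furin-domain fragments removes most of that contribution.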